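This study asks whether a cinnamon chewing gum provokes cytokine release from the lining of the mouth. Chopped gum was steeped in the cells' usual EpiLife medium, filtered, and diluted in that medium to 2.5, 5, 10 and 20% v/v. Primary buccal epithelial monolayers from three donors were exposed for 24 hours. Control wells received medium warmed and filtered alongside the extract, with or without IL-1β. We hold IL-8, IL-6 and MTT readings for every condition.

Each dose will be compared directly with the unstimulated medium control. That comparison can mislead when an extract is carried in artificial saliva, which can raise monolayer IL-8 without lowering viability and therefore needs its own titration. This gum was extracted in the culture medium, and the controls were handled identically. They are already matched blanks, so no further vehicle series is needed.

The analysis will proceed as follows.

1. We will confirm that cytokine readings lie within the standard curves and that IL-1β produced a clear response.
2. We will average replicate wells within each donor and condition.
3. We will calculate fold change as the extract concentration of each cytokine divided by that donor's control concentration.
4. We will estimate the dose trend on log concentrations, treating the donor as the biological replicate.
5. We will report absolute concentrations and MTT values alongside the ratios, flagging doses that reduce viability.

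A consistent rise with dose will be attributed to material released from the gum.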